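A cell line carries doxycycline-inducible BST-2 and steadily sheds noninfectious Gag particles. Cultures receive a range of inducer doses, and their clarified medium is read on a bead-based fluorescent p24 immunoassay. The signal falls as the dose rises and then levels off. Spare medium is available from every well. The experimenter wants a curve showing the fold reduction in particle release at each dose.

Pellet equal volumes from every dose at 23,000 g for three hours, and build the curve from pellet p24, accounting for cellular Gag. Verify that pellet and leftover liquid together contain the input amount.

The reason follows from what the beads capture. Total antigen is T = P + S, where P is in particles and S is free. Define f = P/T. With 0 denoting no inducer and d a given dose, substituting P = fT gives

P₀/P(d) = (T₀/T(d)) × f₀/f(d).

Tethering lowers P but need not lower S. As S comes to dominate, f(d) shrinks, and the signal can flatten while particle release keeps falling. An eightfold signal drop with a fourfold drop in f would mean 32-fold less particle antigen. The raw ratio is thus a probable lower bound on the particle ratio, assuming similar Gag per particle.

Laboratories do not all find this gap, so determine f at each dose. If it stays steady, the original curve is adequate.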